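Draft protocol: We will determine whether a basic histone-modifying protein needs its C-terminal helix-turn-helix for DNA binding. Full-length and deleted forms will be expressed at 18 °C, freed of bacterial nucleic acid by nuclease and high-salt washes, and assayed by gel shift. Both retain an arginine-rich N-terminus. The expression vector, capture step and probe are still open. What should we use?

Comments: Carried-over DNA is the usual concern with basic proteins, but your washes and nuclease address it. I would look harder at capture, which could leave an appendage beside a working surface. Appendages can change how molecules meet their partners. The bacterial shell proteins CcmK3 and CcmK4, for instance, seem to associate less when tagged at the same end, for reasons still unknown.

Your arginine-rich end could be a fallback DNA contact. A tag there might be harmless until the deletion makes the protein depend on it. Thus even identical tags can make a domain look falsely required, and validating the full-length fusion won't reveal it.

1. Choose a cleavable tag, and remove it along with protease and uncleaved protein. Otherwise, make both forms tagged at each end.
2. Titrate against roughly 1 nM duplexes of 20, 40 and 60 bp, matched for GC content, because length can also change the verdict.
3. Write "required" only if binding vanishes regardless of tagging and length, and "contributes" if it merely weakens.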